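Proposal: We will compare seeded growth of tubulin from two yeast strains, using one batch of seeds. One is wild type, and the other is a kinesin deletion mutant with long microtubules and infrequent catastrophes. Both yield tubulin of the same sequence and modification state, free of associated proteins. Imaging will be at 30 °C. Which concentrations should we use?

Review: Seed variability would be the usual objection, but a common batch answers it. More striking is a cellular phenotype suggesting unusually favorable assembly. Subunits with that property can polymerize in solution at ordinary loadings, which is why some tubulin mutants need extra dilution or, failing that, blending with wild type.

For this to happen, however, the difference must travel with the protein into the chamber. Yours comes from a missing kinesin, and both purified samples are ordinary tubulin, so they should share a working range. Use the normal 0.5, 0.7 and 0.9 µM for each, adjusted for your buffer as usual. Fit growth rate against concentration, and compare slopes and rates directly at matched concentrations.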